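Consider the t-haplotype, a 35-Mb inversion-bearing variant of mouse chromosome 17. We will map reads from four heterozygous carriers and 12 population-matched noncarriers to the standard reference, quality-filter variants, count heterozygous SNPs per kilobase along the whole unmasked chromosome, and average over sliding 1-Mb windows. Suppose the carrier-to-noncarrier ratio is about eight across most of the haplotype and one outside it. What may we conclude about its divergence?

In a carrier, heterozygous SNPs mark differences between the t-haplotype and a standard chromosome. In a noncarrier, they mark differences between two standard chromosomes. The ratio therefore compares t-to-standard divergence with ordinary diversity at the same positions.

Because the chromosome is unmasked, reads from repeats or duplications could mismap and create false heterozygous calls. However, shared repeats affect both groups, and t-specific duplications would give local peaks. They could hardly produce an eightfold plateau across most of 35 Mb. The ratio of one outside the haplotype also argues against a general difference in sample quality or ancestry. Any failure to map divergent t reads would make the estimate slightly conservative.

We may conclude that, over most of its length, the t-haplotype differs from standard chromosome 17 roughly eight times as much as standard copies differ from one another, consistent with long separation under suppressed recombination.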